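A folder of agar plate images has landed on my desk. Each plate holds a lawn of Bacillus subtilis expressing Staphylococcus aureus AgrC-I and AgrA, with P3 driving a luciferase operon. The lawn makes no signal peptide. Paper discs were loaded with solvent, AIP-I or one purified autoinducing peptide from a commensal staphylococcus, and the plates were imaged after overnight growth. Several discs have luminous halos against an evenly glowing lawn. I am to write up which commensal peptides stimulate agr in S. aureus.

A halo tells me that a peptide activates this receptor in Bacillus. It could still inhibit in S. aureus. AIP-III behaves that way, reaching around 70% of the cognate response in liquid GFP assays, and switching to luciferase leaves the receptor in the same foreign host. I have no good evidence for the size of the effect on agar, so I will add AIP-III and AIP-II discs to check.

The general glow may be basal AgrA activity, which can limit activation to roughly twofold. I will compare an AgrA-only lawn and reduce expression if necessary, checking that growth stays even.

I will measure light at a fixed distance from each disc and calculate (sample − solvent)/(AIP-I − solvent), keeping negative values. Then I will repeat every disc on agar containing AIP-I. A peptide with a bright halo on plain agar and a dim zone on AIP-I agar is a partial agonist here and possibly a native inhibitor.

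Ranking needs liquid titrations. I will claim stimulation in S. aureus only after an S. aureus reporter confirms it.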